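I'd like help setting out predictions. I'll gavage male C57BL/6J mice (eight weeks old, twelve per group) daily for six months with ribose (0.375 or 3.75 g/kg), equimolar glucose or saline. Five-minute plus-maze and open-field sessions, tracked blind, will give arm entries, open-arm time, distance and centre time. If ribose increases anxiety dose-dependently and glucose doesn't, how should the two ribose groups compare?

If this study gave a misleading answer despite well-behaved controls, the likeliest route would be ribose-treated mice moving less for physical reasons. Six months of dosing could conceivably cause weakness or poor coordination, and a sluggish mouse can look anxious. However, impairment large enough to keep mice off the open arms should also reduce distance and closed-arm entries, which you already record. These tasks demand little more than walking, and there is no strong reason to expect these doses to compromise that. Expressing open-arm entries as a percentage of all entries gives further protection.

The step your glucose group can't fully cover is the interval since the last gavage. A large ribose bolus can briefly lower blood glucose or upset the gut, which might alter exploration. That lasts hours at most, so testing before the day's dose makes it a minor concern. Handling and gavage stress are shared by all groups.

On your assumption, the 3.75 g/kg group should show less open-arm time, a lower percentage of open-arm entries and less centre time than the 0.375 g/kg group. The low-dose group should lie between the high-dose group and the controls, while glucose should resemble saline. Distance and closed-arm entries should be broadly similar throughout, although total entries may dip as open-arm visits fall. A tenfold dose difference needn't give a tenfold effect, so the low dose may be statistically indistinguishable from saline even with a real dose trend.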